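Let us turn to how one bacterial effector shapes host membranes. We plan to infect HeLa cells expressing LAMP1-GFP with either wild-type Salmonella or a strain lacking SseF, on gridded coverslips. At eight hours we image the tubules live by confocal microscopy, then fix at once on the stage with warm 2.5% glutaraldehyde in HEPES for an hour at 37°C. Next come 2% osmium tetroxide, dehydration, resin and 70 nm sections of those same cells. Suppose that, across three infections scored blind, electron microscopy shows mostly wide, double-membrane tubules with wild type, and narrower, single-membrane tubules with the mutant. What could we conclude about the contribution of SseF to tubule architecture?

The first thing I would ask is whether preparation could create the difference. Glutaraldehyde crosslinks proteins but leaves most lipids mobile, and its osmotic effects can make tubules shrink or bead. Osmium stabilises and stains membranes, but can also damage protein scaffolds, while dehydration and resin extract lipid and shrink the specimen. Mutant tubules might be more vulnerable to all this. However, immediate warm glutaraldehyde is a good way to preserve these structures, avoiding cold-induced microtubule loss, and HEPES is a suitable buffer. Processing could shift diameters modestly, but it would have to remove or add an entire continuous membrane in just one group to explain your result. That is unlikely, and your live images let you check for fragmentation.

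The label deserves a thought too, because abundant membrane-anchored GFP can weakly self-associate and draw membranes together. Both strains encounter the same reporter, however, so it would not by itself explain a strain-dependent second membrane. The gridded glass and brief imaging are likewise shared, and are unlikely to matter at ordinary light doses.

Finally, a 70 nm section can graze a tubule and misrepresent its width or hide the inner membrane. That will misclassify some profiles, but is a poor explanation for a consistent switch across three infections. Correlation with the live images also helps you avoid mistaking ER or autophagosomes for the tubules, and adjacent sections can settle ambiguous profiles.

You could reasonably conclude that SseF is needed for efficient formation or maintenance of the wide, double-membrane architecture at eight hours, while being dispensable for making LAMP1-positive tubules as such. Complementation would secure the assignment to SseF, particularly because its partner sseG lies immediately downstream. The result would not show that SseF wraps membranes directly, since it could act through host partners or membrane supply, and the measured widths would be those of fixed, embedded tubules.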